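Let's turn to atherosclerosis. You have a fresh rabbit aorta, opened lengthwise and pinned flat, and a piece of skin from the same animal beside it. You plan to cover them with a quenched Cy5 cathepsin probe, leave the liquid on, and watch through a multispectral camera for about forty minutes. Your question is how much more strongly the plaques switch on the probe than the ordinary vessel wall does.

How many dye spectra do you need? Most people say one, but plan on two. The unreacted probe is dimly fluorescent, and its color may be slightly different. Leave it out, and the software calls most of that light activation. Healthy wall looks active, and your contrast shrinks. Could you subtract the first frame? Only if that glow stayed constant, and liquid runs off bumps, gathers in hollows, and gets used up.

So lock your settings, say 630 to 850 nanometers in steps of ten. Take a cube before adding anything. That gives you this specimen's autofluorescence and the bare stage.

Now come the two measurements that matter most. Add the probe and immediately record it on the skin. That's your intact reference, which you should compare with probe in a tube. Don't use plaque, where the reaction may already be starting. Then wait for plaque to reach maximal activation and record your activated reference there, with the tissue's binding and optics included. Subtract the corresponding autofluorescence from each.

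Afterward, model every cube as a times activated, plus u times intact, plus b times tissue, plus s times stage. The spectra stay fixed, and no weight may go negative. Add up just the activated part in each region, take away its pre-probe value, and divide by area, and by volume if that varied. Plot that against time, keeping any rinsed specimens separate.

Should you believe it? Scaled to their peaks, your two spectra must differ more than repeats do. Skin should stay in the intact channel, and an inhibitor should suppress the rise, since solvent or concentration can shift spectra too.

This rests on one probe and one instrument, with no known margin over simple subtraction, so try your fit both ways. If the spectra match or the weights seesaw, return to one spectrum, baseline subtraction, and an inhibitor control.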